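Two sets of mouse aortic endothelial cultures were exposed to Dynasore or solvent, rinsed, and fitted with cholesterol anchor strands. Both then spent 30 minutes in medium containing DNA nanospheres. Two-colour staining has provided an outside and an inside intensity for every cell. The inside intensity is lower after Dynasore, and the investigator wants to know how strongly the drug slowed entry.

A sphere must attach before it enters. As a first approximation, the amount inside is U = kBt, where B is the average amount bound, k the entry rate constant and t the time.

The medium keeps supplying spheres, so B and U have no fixed total. Moreover, pretreatment can lower B itself, even with cholesterol anchors. The working prediction is thus less signal both outside and inside.

Subtract background and divide each treated mean by its solvent mean, which cancels dye brightness. Taking the outside stain as a proxy for B gives:

S = B treated / B solvent

I = U treated / U solvent = S × (k treated / k solvent)

Relative entry is therefore roughly I/S. Reading I alone silently assumes S = 1. If both signals halved, entry might not have slowed at all.

Real uptake is not proportional to binding, so titrate spheres on solvent-treated cells and plot inside against outside. The Dynasore cells' shortfall below that curve estimates the entry block. This correction is not validated, so check attachment independently at 4 °C.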